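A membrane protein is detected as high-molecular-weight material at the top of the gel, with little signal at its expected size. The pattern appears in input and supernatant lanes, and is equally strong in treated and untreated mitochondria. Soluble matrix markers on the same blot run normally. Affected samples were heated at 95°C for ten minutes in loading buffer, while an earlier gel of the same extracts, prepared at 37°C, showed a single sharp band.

The 95°C step almost certainly aggregated the protein. Hydrophobic membrane proteins often do this when boiled in SDS, while soluble proteins run normally, and the sharp band at 37°C points to sample preparation as the cause.

Return to the unboiled extracts, since the aggregates rarely redissolve. Incubate at 37°C for 15 to 30 minutes in loading buffer with 2% SDS and fresh 50 to 100 mM DTT, and run one boiled aliquot alongside to confirm. If some material still sticks at the top, try room temperature with 6 to 8 M urea.

Repeat the treated versus untreated comparison this way, including the pellets, because boiling could have hidden a real difference.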